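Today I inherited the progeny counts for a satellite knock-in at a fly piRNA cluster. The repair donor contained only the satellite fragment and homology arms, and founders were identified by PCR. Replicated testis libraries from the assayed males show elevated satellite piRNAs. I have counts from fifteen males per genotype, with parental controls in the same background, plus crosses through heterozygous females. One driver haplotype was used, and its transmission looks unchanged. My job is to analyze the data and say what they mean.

A quick reading of raw offspring ratios could confuse poor survival with sperm killing, so I will make the usual viability correction before calling this a null.

Is there any reason to distrust the allele itself? There would be if a selection marker with a strong promoter remained in the cluster. Limited evidence suggests that this can hide an insert's effect despite abundant small RNAs, and I would then excise it and retest. But this donor carried only satellite and homology arms, and screening was by PCR. No marker promoter ever went in. There is nothing to remove, and I can analyze the crosses I have.

First, I will calculate w for each genotype by dividing driver by non-driver progeny from heterozygous females, in which a sperm killer does not operate.

Second, I will calculate D/(D + wN) for every male, using his D driver and N non-driver progeny.

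Third, I will compare knock-in and parental males, treating each father as a replicate. Fifteen per group meets the minimum of ten. I will give the difference with a confidence interval, so readers can see how much suppression remains possible.

Fourth, I will use the existing libraries to state the size of the RNA increase and check the host cluster's output, since any insertion could disturb it.

Fifth, I will write the conclusion at the scope tested. If corrected transmission is unchanged and the interval is narrow, this increase in satellite piRNAs does not appreciably weaken this haplotype. A broader claim would need other drivers, including ones that deplete these RNAs relative to a non-driving control with the same repeat copy number.

That limited negative is a sound answer to the question I was given, and I can report it without building another stock.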